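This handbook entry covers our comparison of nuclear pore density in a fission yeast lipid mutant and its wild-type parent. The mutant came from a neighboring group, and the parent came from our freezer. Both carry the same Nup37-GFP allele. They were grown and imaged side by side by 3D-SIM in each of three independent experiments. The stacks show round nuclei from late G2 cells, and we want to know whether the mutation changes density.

Most people would count the spots and compare the mutant directly with its parent, and here that is correct. A new baseline is needed when the marker changes, because different nucleoporins can give different counts despite equal brightness or a shared subcomplex. These strains carry the same tagged allele and were imaged together, so no marker offset separates them. Proceed with the existing stacks.

1. Find spots by taking the brightest voxel, masking a spheroid 320 nm wide and 625 nm deep, and continuing until intensity falls to 25% of that nucleus's maximum. Masking prevents repeated detection of one spot.

2. Review the detections by eye and lock the settings, so that both strains receive identical treatment.

3. Enclose the spots in a convex hull, removing up to 10% as strays if this puts a larger fraction on its surface. A hull suits these nuclei because they are round.

4. Divide count by hull area, since a bigger nucleus carries more pores without necessarily being more crowded.

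5. Express each density as a ratio to the parent's mean in that experiment, and report all three replicates. This accounts for shifts shared by both strains on a given day.

6. Measure total nuclear fluorescence in the unreconstructed images, subtract background, and divide by surface area. A parallel fall supports lower pore density, whereas fewer spots with steady fluorescence per area may reflect clustering.

7. If absolute numbers are wanted, process simulated nuclei with known pore numbers and our microscope's blur and noise, then divide counts by the recovered fraction. Merging hides roughly 10–30% of random pores at 4–7 per square micrometer, and clustering hides more. Label the estimates as Nup37-GFP counts.

A consistent change in the ratios, supported by fluorescence, can be read as a difference in pore density.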